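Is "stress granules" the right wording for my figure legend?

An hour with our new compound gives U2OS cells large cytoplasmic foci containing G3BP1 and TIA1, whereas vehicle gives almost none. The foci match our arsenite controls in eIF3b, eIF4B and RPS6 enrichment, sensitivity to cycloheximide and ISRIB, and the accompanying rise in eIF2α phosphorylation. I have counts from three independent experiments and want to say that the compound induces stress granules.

Yes, use that wording. The name is doubtful when it rests only on G3BP1, TIA1 or poly(A) RNA, which also mark other assemblies, such as those induced by madrasin. Your foci, however, contain initiation factors and a small ribosomal subunit protein, and they behave like canonical granules run alongside them. An added stress challenge is needed to detect suppression, but you are claiming induction, for which vehicle is the right comparison. Plot the percentage of positive cells per experiment and report that the compound induces stress granules.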